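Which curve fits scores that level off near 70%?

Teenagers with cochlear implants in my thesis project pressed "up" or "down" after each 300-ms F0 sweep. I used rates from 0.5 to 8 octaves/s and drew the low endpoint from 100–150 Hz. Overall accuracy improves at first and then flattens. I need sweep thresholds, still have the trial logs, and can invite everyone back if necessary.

Such plateaus can arise when improving rises are averaged with worsening falls. Listeners partly equate high with "up", even with randomized endpoints, and your fastest falls start highest. Split the logs by direction. Falls declining with rate, or opposite trends against the low endpoint, point to this bias. Adding a constant bias parameter cannot fix it.

Ideally, retest using three sounds: a random-direction standard, then the same sweep and its reverse in random order. Listeners identify the different one. Keep all three between that trial's low endpoint and endpoint × 2^(0.3 × rate), which largely neutralizes height. Use doubling rates from 0.17 to 11 octaves/s. Implant thresholds around 2.5 are plausible but not firmly established, so bracket each person's.

Young listeners also simply lapse, so give lapses a broad Gaussian prior, 0 ± 30%, and the floor 50 ± 10%. Fit log-rate Weibulls per direction and report where their z-transformed accuracies sum to d′ = 0.77, roughly 65% correct. Otherwise, report "unmeasurable". If labeling itself interests you, apply that low criterion to your existing logs and show the split plots.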